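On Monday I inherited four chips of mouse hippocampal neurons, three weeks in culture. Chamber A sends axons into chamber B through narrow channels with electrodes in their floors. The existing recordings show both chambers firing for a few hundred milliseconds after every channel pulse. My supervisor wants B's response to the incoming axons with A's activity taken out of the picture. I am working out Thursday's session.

These recordings arise because a pulse launches spikes in both directions. The forward ones drive B, while the backward ones set off a burst in A that sends B a second wave of input.

I therefore need A's synapses blocked and its axons working. Tetrodotoxin in A could cost me most of B's evoked responses, probably by creeping into the channels despite counterflow. B's spontaneous firing would give no warning. Glutamate antagonists spare conduction even if they creep in, so I will use those.

1. I will record baseline spontaneous activity, then deliver 200 biphasic pulses of ±800 mV, 260 µs per phase, 3 seconds apart.
2. I will add CPP and CNQX to A at 50 µM each, covering NMDA and AMPA/kainate receptors.
3. I will keep B's fluid about 2 mm higher. Pressure is density × gravity × height difference, giving about 20 Pa. I must compare heights, since well shapes can differ.
4. I will discard 20 minutes after handling and run a sham medium exchange with identical timing.
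5. I will repeat the train and count spikes per electrode at 10–300 ms in both chambers. A should stop responding while B continues. If B fades, I will look for antagonist leakage.
6. I will inspect A for intrinsic and directly evoked antidromic spikes, which these drugs spare. Persistent bursts could mean another transmitter is driving them.

B's response may peak a little earlier, and its large spontaneous bursts may become slightly weaker and more frequent. I will analyze large and small bursts separately so that pooling does not hide this. My counts include B's recurrent activity, so I can call nothing monosynaptic without early, time-locked spikes that disappear when B's receptors are blocked.

The evidence is thin and the seepage is inferred, so I will verify one chip before treating the rest.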